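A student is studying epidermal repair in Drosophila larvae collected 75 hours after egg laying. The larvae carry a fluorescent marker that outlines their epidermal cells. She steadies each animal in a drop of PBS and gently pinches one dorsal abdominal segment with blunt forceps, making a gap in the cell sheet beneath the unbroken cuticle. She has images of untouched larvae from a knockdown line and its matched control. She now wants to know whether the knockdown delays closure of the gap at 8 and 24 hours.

A larva's body is under pressure, and its organs can be forced out when the body wall is pierced.

**Question 1. When does this pressure make PBS a poor medium for wounding?**

It does so when a needle passes through the cuticle of an early third instar. In an aqueous drop, gut and fat body regularly escape through the hole, which costs animals and damages tissue needed later. Such punctures are better made under mineral oil, followed by ten minutes in the oil on ice before the larvae return to food. That advice comes from bench experience, without measured rates.

**Question 2. Should this student change her medium?**

No. Her forceps leave the cuticle unbroken, so the organs have no opening through which to escape. The age of the larvae and the use of PBS resemble a puncture experiment, but the hole that causes the trouble is missing. Oil has no established benefit for her kind of wound, and she should continue in PBS.

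**Question 3. How should she carry out the comparison?**

She should follow the ordinary pinch procedure.

1. Rinse larvae of matched age from both lines, and immobilize them in the same way.
2. Pinch the same dorsal segment in PBS, keeping the force and duration as consistent as possible. Discard any larva whose cuticle is accidentally torn.
3. Give unwounded larvae of both lines the same handling without the pinch.
4. Image a subset straight away to check that the starting gaps are similar in size.
5. Return the rest to fresh food at one temperature.
6. Image separate groups at 8 and 24 hours, and measure the open area without knowing the genotype.

If the gaps start alike but remain larger in the knockdown across independent batches, she has evidence of delayed closure.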